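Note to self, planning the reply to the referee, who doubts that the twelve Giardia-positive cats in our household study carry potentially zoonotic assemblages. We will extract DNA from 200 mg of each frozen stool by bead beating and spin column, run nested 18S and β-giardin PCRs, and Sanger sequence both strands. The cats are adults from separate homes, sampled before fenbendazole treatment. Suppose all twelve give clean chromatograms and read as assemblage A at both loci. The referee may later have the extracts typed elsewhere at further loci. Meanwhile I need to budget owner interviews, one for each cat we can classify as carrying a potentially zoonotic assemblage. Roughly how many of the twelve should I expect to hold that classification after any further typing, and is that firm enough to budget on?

Your referee's doubt is reasonable beforehand, since cats often carry the feline assemblage F, so I'd first ask whether F could be misread as A. The short 18S fragment separates the human assemblages A and B well, but offers little to distinguish A from its close relative F. With 18S alone I would hesitate. You will also have β-giardin sequence on both strands, though, and that does distinguish them.

Could a mixed infection be hiding behind clean chromatograms? Yes, because nested PCR can favour one template and Sanger sequencing misses minor ones. Another locus might therefore reveal F in a cat. But a cat with both A and F still carries A, so its owner still gets an interview.

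Further loci could also resolve A into AI, AII or AIII, which differ in their association with people, and subtype calls sometimes disagree between loci. That would matter if you were claiming transmission to owners. Your criterion is a potentially zoonotic assemblage, and subdividing A doesn't remove a cat from it.

Twelve matching calls make me consider contamination, particularly with nested PCR. Yet A is well established in cats, two separate targets would agree, and nothing you describe points to carryover, so the shared assemblage alone is no reason to discount them. Sampling before fenbendazole removes any concern about treatment altering the mixture, and frozen stool with bead beating is suitable material.

On the outcome you describe, I'd expect all twelve to keep the classification, with an occasional subtype refinement or added assemblage more likely than any reversal. That is firm enough to plan spending on, so budget for twelve interviews.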